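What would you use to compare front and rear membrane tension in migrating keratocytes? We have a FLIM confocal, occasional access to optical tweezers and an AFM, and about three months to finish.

I'd use Flipper-TR on your FLIM confocal for the main dataset and book the tweezers now for validation. FLIM captures front and rear together, but lifetime also reflects lipid composition, so a tension claim needs a mechanical check.

- Spend two weeks on imaging conditions. Start with 1 µM probe for 15 minutes in serum-free medium, 488 nm excitation at 20 MHz, 575 to 625 nm detection and constant temperature.
- Over the next month, collect about 30 isolated cells from at least three fish. Keratocytes can move a micron in a few seconds, so take fast frames, align them and pool at least 10,000 photons per region.
- Then pull front and rear tethers with concanavalin A beads on 10 to 15 cells, alternating the order. Force squared gives apparent tension, which includes cytoskeletal attachment.

Compare within each cell at equal distances from the edge, excluding the outer 2 µm and bright internal membranes. On glass, free membrane at the outline reads longer than the adhered underside, so even a retracting rear can look tense in basal images. Stationary cells help reveal geometric bias, and a hyperosmotic shock should shorten the lifetime.

Expect higher tension at the front, but the difference may be small for Flipper. If your pilot can't resolve it, or you need absolute values, make tweezers the main method. I'd use the AFM only if someone already pulls tethers on it, since targeting a thin, moving edge is difficult.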